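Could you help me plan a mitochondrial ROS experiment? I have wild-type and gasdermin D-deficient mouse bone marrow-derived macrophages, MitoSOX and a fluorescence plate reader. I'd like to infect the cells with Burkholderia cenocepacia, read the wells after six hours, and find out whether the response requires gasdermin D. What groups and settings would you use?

The most important choice is to run the whole comparison both with and without glycine. This infection lyses more wild-type cells than deficient ones. Their wells give about the same MitoSOX signal, but when glycine holds back the extra lysis, wild type gives more. With plain medium alone, you could dismiss gasdermin D without good grounds.

1. Give each genotype four groups: untreated, glycine only, bacteria only, and bacteria plus glycine. Set aside additional wells to lyse completely as the maximum-release reference.
2. One hour before infecting, bring the glycine groups to 5 mM. Include it in any replacement medium so that protection continues throughout.
3. Add ten bacteria per macrophage and incubate for six hours.
4. Take supernatant from each well and measure lactate dehydrogenase, which escapes from ruptured cells. Work out percent release as 100 × (sample − uninfected)/(fully lysed − uninfected). Confirm that glycine has pulled wild-type release down to approximately that of the deficient cells.
5. Stain the cells with 2 µM MitoSOX in imaging solution for 30 minutes at 37°C in 5% CO₂.
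6. Rinse with PBS, add fresh imaging solution, and read with excitation at 510 nm and emission at 580 nm.
7. Divide the signals by those of untreated cells. Run a two-way ANOVA and apply Holm's adjustment to the comparisons.

When you interpret the plate, tie any gap to the medium in which you saw it, because keeping injured cells intact could itself prolong their ROS production. Put the results from both media in the paper, together with the lysis measurements. If the deficient cells are dimmer once release is matched, state that mitochondrial ROS shows a gasdermin D-dependent difference in the presence of glycine.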